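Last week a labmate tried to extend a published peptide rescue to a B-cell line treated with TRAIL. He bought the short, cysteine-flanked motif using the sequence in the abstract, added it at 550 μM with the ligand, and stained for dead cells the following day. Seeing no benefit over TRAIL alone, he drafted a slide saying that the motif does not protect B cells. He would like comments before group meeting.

The slide risks blaming the cell type for a failure caused by buying a different molecule. Abstracts often drop the N-acetyl and C-amide groups from a peptide's name, and vendors add them only on request. When cysteines occupy the ends, omitting those groups can change a protectant into something that kills cells. Absent rescue is what he should expect from uncapped material at this dose.

I would ask him to find the termini in the full methods and on his certificate. If his are H- and -OH, he needs a replacement with Ac- and -NH2.

The toxicity has little published support, but he can check it directly by titrating both batches without TRAIL, from about 10 to 600 μM, under otherwise identical conditions. Doses that preserve roughly 90% of untreated viability can go forward.

The repeat should use reduced, capped peptide, a capped serine analog and matched reductant. He should also measure ATP, because less staining can reflect merely delayed death. Until then, the slide should say that protection is unresolved.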